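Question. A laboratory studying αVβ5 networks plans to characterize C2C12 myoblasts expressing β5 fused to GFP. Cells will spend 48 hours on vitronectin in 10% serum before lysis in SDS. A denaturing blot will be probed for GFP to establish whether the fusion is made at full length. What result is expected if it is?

Model answer. The plan pairs a receptor's familiar ligand with a brief culture, which can mislead when the object of study assembles slowly. Large networks need about ten days on vitronectin. Imaging them at 48 hours would call for fibrillar collagen I, with integrin and stonin1 as markers, since they mostly lack clathrin.

These cells will therefore probably have few networks, but that cannot change the answer. SDS dismantles adhesions of every kind, and the length of a polypeptide doesn't depend on which one it occupied. The experiment should proceed on vitronectin. Expect GFP signal about 27 kDa above the position of untagged β5, possibly as a doublet because of glycosylation.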